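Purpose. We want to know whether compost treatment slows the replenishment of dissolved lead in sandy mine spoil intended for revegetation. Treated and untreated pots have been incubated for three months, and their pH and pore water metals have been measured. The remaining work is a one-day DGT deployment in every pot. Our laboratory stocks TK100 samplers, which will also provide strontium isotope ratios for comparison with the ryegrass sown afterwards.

Primary outcome. Treatments will be compared using additional Chelex samplers, with resupply expressed as DGT lead concentration over pore water lead concentration. TK100 will serve only for strontium and isotope work. Its proton release can apparently desorb lead, giving values several times to ten times higher, especially where buffering is weak. Compost may alter buffering, so a change in this artefact could pass for successful treatment. We will therefore not assume that the bias cancels between groups. Its size and cause are untested in spoil, so we will compare the resins and record sampler-face and bulk pH.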